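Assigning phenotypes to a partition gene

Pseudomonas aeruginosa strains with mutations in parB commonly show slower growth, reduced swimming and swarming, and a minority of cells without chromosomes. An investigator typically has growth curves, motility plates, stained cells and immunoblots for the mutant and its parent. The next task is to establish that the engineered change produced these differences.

Make restoration of the native locus the primary test. Plasmids can oversupply Par proteins even without induction. More deceptively, a single-crossover integrant may show normal ParA and ParB bands while segregation and motility remain defective. Dosage sensitivity is the probable cause, although the evidence is narrow and other expression designs might succeed.

Build a complete allelic exchange construct with a counterselectable marker such as sacB. Save the integrant as an intermediate, select the second crossover, and verify loss of vector, duplication and mutant allele by PCR and sequencing.

Examine wild type, mutant, integrant and revertant under matched medium and growth phase. Roughly 1,000 cells suffice to detect the defect, whereas full rescue requires at least 5,000. Assay each kind of motility, blot both proteins, and look by immunofluorescence for the usual two to four symmetrical ParB foci.

A recovered revertant implicates the replaced region but leaves effects on neighboring genes or ParA open. Because null mutants also lose ParA, include a partial deletion retaining ParB's first 90 residues, and confirm that it preserves ParA.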